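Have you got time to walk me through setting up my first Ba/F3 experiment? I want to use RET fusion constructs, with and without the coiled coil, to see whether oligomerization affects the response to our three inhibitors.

Yes. Build both lines in IL-3 first, because the coiled-coil deletion may never support IL-3-independent growth, and you need a comparison that works either way.

Put the intact fusion, deletion and a kinase-dead control in the same MSCV vector with GFP or puromycin resistance, and include empty vector. Grow cells in RPMI with 10% FBS and 1 to 10 ng/mL mouse IL-3, keeping them below about a million per mL. Spinfect with ecotropic retrovirus and 4 to 8 µg/mL polybrene, aiming for under 30% infection. After 48 hours, sort or select (usually 1 to 2 µg/mL puromycin), check that RET expression matches, and freeze stocks.

Wash three times to remove IL-3, then count for two weeks. The intact fusion should grow out and the controls should die. Distrust late outgrowth, which can reflect selection for high expression or secondary changes.

If both grow, seed about 3,000 cells per well in 96-well plates with ten threefold dilutions starting at 1 to 10 µM, at 0.1% DMSO. Read CellTiter-Glo at 72 hours, using three independent transductions. Include plates with IL-3 to reveal off-target toxicity, and take a day-zero reading, since different growth rates alone can shift IC50s.

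If the deletion won't grow, keep both in IL-3 and compare phospho-RET after two hours of drug. If its signal is too weak, replace the coiled coil with an inducible FKBP dimerization domain.

The deletion might also change kinase conformation and so alter binding of some inhibitors. To separate altered binding from an altered response to bound drug, measure each compound's binding to both constructs, for example by NanoBRET, correcting for each construct's tracer affinity. Before interpreting an unchanged response, confirm by crosslinking that the deletion stays monomeric with each drug present.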